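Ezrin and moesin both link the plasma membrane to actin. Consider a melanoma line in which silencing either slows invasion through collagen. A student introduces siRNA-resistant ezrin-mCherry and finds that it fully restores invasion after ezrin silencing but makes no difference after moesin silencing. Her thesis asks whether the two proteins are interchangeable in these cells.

Her next experiment should use ezrin without mCherry. An attached fluorescent protein can weaken activity or obstruct binding partners. What remains may suffice for ezrin's accustomed role while falling short of moesin's, so even perfect self-rescue cannot certify the negative result.

She should prepare siRNA-resistant, untagged ezrin and moesin in vectors that make the fluorescent marker separately. Each knockdown receives empty vector, ezrin, moesin or the original fusion. Invasion is compared with both unrescued and unsilenced cells, and an immunoblot checks whether dose could explain any difference.

If untagged ezrin restores invasion after moesin loss, it can substitute at that expression level. If it is well expressed and corrects its own knockdown, yet fails where moesin succeeds, a moesin-specific role is supported. Neither verdict extends to other readouts or to the reverse swap.

Fusions often agree with native proteins, and the frequency of exceptions is poorly known. Until she has checked, she should report only that tagged ezrin did not replace moesin and that native ezrin remains untested.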